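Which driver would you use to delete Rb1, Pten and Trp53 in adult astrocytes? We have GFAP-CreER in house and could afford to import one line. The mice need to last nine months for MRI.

I'd keep your GFAP-CreER and induce locally with stereotaxic 4-hydroxytamoxifen. GFAP-CreER has produced high-grade astrocytomas with these three genes, and your main threat is losing mice early. Systemic tamoxifen also deletes them in peripheral cells, where even rare recombination can produce tumors. GFAP drivers hit adult neural stem cells too, so inject cortex, well away from the ventricles.

If you need broad astrocyte coverage, Aldh1l1-CreERT2 is the line to import. However, it also has activity outside the brain, including liver, and doesn't reliably spare stem cells, so its efficiency could shorten survival. GFAP-promoter Cre virus is a good fallback for focal deletion, provided you check for neuronal leak.

Before committing, cross in a reporter and examine brain, nerves, skin, liver and gut two weeks after induction, alongside uninduced controls. Co-stain the skin for CD31 and search its vessels for labeled cells, since a GFAP-CreER line can recombine in rare endothelial cells. These can seed angiosarcomas with some gene combinations, though labeling alone doesn't mean yours will. Then pilot eight to ten triple-floxed mice, with full necropsies, to learn the latency and what else grows.

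Nine months may be optimistic with any driver, since the gliomas themselves can reach endpoint sooner. If that duration is essential, titrate induction down and accept lower penetrance. Take a baseline MRI and scan monthly from about two months, tightening to every week or two once a lesion appears. Include vehicle-injected mice so you can recognize needle-track changes.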